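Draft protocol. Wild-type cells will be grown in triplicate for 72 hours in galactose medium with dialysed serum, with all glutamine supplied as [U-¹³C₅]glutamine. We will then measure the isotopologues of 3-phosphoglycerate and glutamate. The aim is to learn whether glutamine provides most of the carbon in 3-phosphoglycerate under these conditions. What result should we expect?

Comments. This tracer lies far from the metabolite being measured. When little label completes such a journey, comparisons of subsequent reactions become unreliable. It is why comparing serine synthesis between galactose-grown lines is better done with a short glucose spike.

Your 3-phosphoglycerate will probably be weakly labeled too. However, you are asking how much carbon makes that journey, so a small value answers the question: glutamine is not the main source. A glucose pulse could not tell you this. Proceed as drafted.

1. Grow the cells in labeled glutamine for the full 72 hours.
2. Quench, extract and measure both metabolites.
3. Correct for natural abundance.
4. Report the average carbon enrichment of 3-phosphoglycerate alongside that of glutamate, expecting the former to be much lower.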